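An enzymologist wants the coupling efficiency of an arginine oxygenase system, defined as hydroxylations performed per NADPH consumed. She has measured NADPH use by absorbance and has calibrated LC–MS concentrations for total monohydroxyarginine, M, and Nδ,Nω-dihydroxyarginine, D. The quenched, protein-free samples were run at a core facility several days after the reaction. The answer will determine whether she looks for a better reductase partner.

Counting hydroxylations as M + 2D assumes that hydroxyls stay put, but dihydroxyarginine can revert without enzyme. If an amount x reverts, the count becomes (M + x) + 2(D − x), which is too low by x, understating coupling.

With protein removed, hydroxylation stops while reversion can continue. Therefore, measure a freshly quenched sample against an internal standard, then again after hours, a day and a week at room temperature. Rising M with falling D reveals reversion, whose speed is poorly established. Calculate coupling from the fresh values, treating it as a lower bound if decay is appreciable within the incubation time.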